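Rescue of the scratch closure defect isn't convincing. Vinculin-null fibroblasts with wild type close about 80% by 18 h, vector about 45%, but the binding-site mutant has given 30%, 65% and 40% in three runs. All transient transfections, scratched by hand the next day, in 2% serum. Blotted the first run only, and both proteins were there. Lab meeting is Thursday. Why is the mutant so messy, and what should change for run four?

Variable transfection is the likeliest cause. Untransfected cells dilute any rescue, while heavy overexpression of a vinculin mutant can alter adhesion turnover and slow migration. Uneven confluence and scratch width probably add noise.

For run four, use GFP-tagged constructs, sort a matched low-expression gate, and plate equal numbers on fibronectin, ideally in culture inserts. Image the same positions at 0, 6, 12 and 18 hours in triplicate wells, measure area covered, and blot that run. Costain for paxillin, since a band doesn't show that the mutant reaches adhesions.

If you can't sort by Thursday, record the transfected fraction in each well and track individual dim green cells. Show the runs separately and call the mutant unresolved. If it still wanders with matched expression, move to stable pools and single-cell tracking.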